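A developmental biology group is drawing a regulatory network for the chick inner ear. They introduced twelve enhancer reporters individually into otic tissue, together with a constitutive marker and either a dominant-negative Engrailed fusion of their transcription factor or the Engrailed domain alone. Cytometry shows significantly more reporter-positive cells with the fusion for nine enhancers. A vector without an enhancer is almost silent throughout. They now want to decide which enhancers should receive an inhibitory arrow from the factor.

**Do these data justify nine arrows?**

No. Repressor fusions can elevate even unrelated enhancers severalfold, which neither existing control reliably reveals.

**What measurement is missing?**

They need a detectably active enhancer from an unrelated otic cell type, tested in the same backbone under both effectors. The factor must not specifically control it or that cell type.

**Which enhancers earn an arrow?**

Calculate each fusion-to-control fold change, then S = candidate fold change / reference fold change. Require a significant rise and S clearly above 1 in two independent experiments. Even those arrows may be indirect.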